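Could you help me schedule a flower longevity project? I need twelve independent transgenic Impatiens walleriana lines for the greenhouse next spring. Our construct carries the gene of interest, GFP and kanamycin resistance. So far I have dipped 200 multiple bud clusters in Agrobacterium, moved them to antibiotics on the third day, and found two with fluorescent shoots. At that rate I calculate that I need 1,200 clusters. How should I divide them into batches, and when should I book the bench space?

Extend co-culture to six days before you scale anything up. Your estimate comes from a three-day exposure, which barely transforms this tissue. With six or seven days, something like three clusters in ten may express GFP.

To keep the bacteria in check that long, leave out the agar. Remove the inoculum and set ten clusters per 100 mm dish on filter paper given about 40 µL of inoculation medium. Such dry conditions can prevent overgrowth for ten days. Incubate in darkness at 24°C, watching that the buds neither shrivel nor become overgrown, then transfer to multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin.

Allow five to eight weeks for shoots, plus elongation and then rooting on 35 mg/L kanamycin. Support for this timing is narrow, so let your first batch determine the size of later ones and the greenhouse date. Base that calculation on rooted, uniformly fluorescent plants with confirmed integration, counting one line per starting cluster, because some glowing clusters will never yield a stable plant.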